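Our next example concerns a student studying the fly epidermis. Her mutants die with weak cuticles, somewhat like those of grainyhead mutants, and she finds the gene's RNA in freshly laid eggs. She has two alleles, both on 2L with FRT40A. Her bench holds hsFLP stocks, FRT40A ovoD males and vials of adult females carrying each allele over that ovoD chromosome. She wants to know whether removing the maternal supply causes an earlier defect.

Think about where her mutant embryos come from. A heterozygous mother stocks every egg with normal gene product, so even a homozygous embryo starts life with a supply. To remove it, we induce mitotic recombination in the mother's developing germline. If the other homolog carries ovoD, germ cells that retain it cannot finish making eggs, while homozygous mutant cells escape the block.

All of this requires a living mutant/ovoD female. For grainyhead, you do not get one with the common 2R ovoD chromosome. The combination is lethal, probably because the insertion damages grh itself, although that explanation rests on genetics and not on mapping. There you would substitute an FRT GFP chromosome and pick out the embryos that do not glow.

Now look at her bench. She works on the left arm, with a different ovoD insertion, and females of the necessary genotype are walking around in her vials. She should go ahead with the standard selection.

First, she crosses virgins carrying hsFLP and her balanced FRT40A allele to the ovoD males. Second, she warms the larvae to 37°C for an hour or two on each of two consecutive days, sparing some as controls. Third, she collects virgin daughters without a balancer. Fourth, she mates them. Wild-type fathers let her examine maternal loss alone, and heterozygous fathers remove zygotic function as well in half the embryos. If she follows a marked paternal balancer, she checks that about half show the marker.

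Fifth, she confirms that the unshocked females lay no eggs. Finally, she collects from the shocked females, compares the embryos with controls of the same stage, and repeats with her second allele. If both alleles give an earlier defect, she has good evidence for a maternal role.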